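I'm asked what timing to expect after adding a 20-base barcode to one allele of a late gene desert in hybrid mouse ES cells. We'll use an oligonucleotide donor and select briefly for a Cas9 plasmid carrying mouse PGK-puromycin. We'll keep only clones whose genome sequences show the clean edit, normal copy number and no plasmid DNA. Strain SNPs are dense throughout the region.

Telling the alleles apart would be the usual concern, but the dense SNPs take care of that.

Mouse PGK does catch my eye. Left in a late domain, even on a short marker, it can make the region replicate earlier, probably through transcriptional elongation. That is why human PGK with a short, terminated transcript is the default for a resident marker.

But the effect needs a promoter sitting in the domain. Ours only visits the cell on a plasmid, and the clones we measure will contain none of it. All that the chromosome gains is the barcode.

I expect the edited allele to stay late, with the same offset from its homolog as in the parent. I'll use the mouse PGK plasmid as it is and run ordinary Repli-seq.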